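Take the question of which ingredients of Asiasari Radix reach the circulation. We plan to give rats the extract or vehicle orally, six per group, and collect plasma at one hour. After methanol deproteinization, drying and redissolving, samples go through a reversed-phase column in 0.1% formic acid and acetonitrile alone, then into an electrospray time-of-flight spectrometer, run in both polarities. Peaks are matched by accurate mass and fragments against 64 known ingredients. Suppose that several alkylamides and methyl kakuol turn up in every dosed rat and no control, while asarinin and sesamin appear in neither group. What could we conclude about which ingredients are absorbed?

Your positives and negatives carry different weight, so it helps to follow these compounds through the procedure. Oral dosing exposes them to gut and liver metabolism, and the one-hour sample catches only a moment. Methanol removes protein but also releases bound lignans and dissolves them well, so large losses in the pellet are unlikely. Drying can remove safrole and methyleugenol, but asarinin and sesamin are not volatile. They could stick to plastic or redissolve poorly in a watery solvent, although with enough organic solvent that loss should be partial. The column should retain them, and acetonitrile should elute them normally.

The larger concern is the mobile phase, which also supplies the charge. Formic acid readily protonates alkylamides, and methyl kakuol has a ketone that can accept a proton. Asarinin and sesamin are neutral isomeric lignans whose oxygens are all in ether or acetal groups. They protonate poorly and have no acidic group, so negative mode does not rescue them. They are commonly measured as ammonium adducts, and your mobile phase supplies no ammonium. What signal forms may be split among water-loss ions and adducts with stray sodium, which a search for the protonated molecule would miss. This could easily hide realistic plasma concentrations, and the vehicle group cannot reveal it.

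You can conclude that the alkylamides and methyl kakuol reach the circulation, subject to confirming their identities with standards. You cannot conclude that asarinin and sesamin are unabsorbed, and a detection failure is quite likely. Spike both into blank plasma at realistic concentrations, before and after preparation, to separate recovery from ionization. Then reanalyse with roughly 2–5 mM ammonium formate, looking for the ammonium adduct near m/z 372.14 and the water-loss ion near 337.11, or use atmospheric pressure chemical ionization. Until then, list their absorption as undetermined.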